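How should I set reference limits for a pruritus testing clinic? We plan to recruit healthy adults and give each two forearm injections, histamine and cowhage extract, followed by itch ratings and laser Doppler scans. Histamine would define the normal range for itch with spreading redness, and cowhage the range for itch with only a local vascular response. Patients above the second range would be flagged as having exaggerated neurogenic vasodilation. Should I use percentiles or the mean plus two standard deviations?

Percentiles suit skewed area measurements, but change the second stimulus first. Cowhage gives a local response of about 1 cm² when applied on spicules. Injected, it flares over roughly ten times that area and hurts more often. Your supposedly local range would therefore describe widespread flare, and a patient with a large response could pass as normal. Injected chloroquine flares widely too.

I would build the reference set this way.

1. Choose β-alanine or BAM8-22. Workable concentrations are 8.9 mg/mL and 0.04 mg/mL respectively, in sterile synthetic interstitial fluid at pH 7.4.
2. Keep histamine to confirm that the scanner detects flare, and add vehicle to show the effect of injection alone.
3. Give 50 µL intracutaneously at separate volar forearm sites, 10 minutes apart.
4. Record itch and pain separately on 0–10 scales every 10 seconds for 6 minutes. With either new agent, expect mild itch in about four fifths of people and mild pain in about two thirds.
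5. Scan at baseline and at 1.5 and 3.5 minutes. A 4.5 × 4.8 cm field from 30 cm is one usable setup. Add a later scan if the clinic will read responses later.
6. Measure the area of raised perfusion. About 1 cm² is a starting boundary for widespread flare, but inspect the images, since local responses can slightly exceed it and BAM8-22 can leave a small erythema.
7. Check both scans and ratings before calling a trial itch without flare. Keep all technically valid scans in the reference distribution, so that your boundary does not dictate its upper limit.
8. Calculate percentiles with confidence intervals for each agent separately.

Before extending the test to diseased skin, other sites or other age groups, image a few people from that group. Base your local-response limits on injected β-alanine or BAM8-22, and drop the cowhage injection.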